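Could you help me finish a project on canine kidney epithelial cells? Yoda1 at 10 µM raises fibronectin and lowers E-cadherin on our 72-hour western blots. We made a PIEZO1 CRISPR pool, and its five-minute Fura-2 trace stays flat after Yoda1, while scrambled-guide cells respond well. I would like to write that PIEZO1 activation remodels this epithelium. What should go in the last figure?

Show the 72-hour blots in the knockout. Yoda1's slow effects often disappear with PIEZO1 loss, even at four days, but a five-minute trace cannot exclude other routes during long exposure. Early transcripts can be blunted while later protein changes partly persist. Results differ between labs, so check your own cells.

1. Treat both lines at several doses with time-matched vehicle, in at least three independent experiments. Compare baselines, and collect early RNA alongside late protein.
2. Genotype the pool, keep passages low, and confirm calcium loss at each passage up to your highest dose. Check that ATP still raises calcium and an unrelated inducer still shifts the markers.
3. For each endpoint, calculate R = log(treated/vehicle in knockout) / log(treated/vehicle in control). Zero means full dependence and one means none. Report its uncertainty, and test the genotype-by-treatment interaction, matched by experiment.
4. Confirm with siRNA.

Build your claim on strong control responses with low R. If fibronectin still rises, test validated null clones before calling that off-target, because pools can retain functional cells.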